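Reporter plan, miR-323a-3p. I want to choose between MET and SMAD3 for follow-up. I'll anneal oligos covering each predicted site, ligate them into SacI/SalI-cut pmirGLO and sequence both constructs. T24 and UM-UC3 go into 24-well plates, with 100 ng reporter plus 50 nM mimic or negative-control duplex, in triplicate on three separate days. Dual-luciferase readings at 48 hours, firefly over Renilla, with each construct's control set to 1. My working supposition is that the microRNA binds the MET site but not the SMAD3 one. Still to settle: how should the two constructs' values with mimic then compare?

Let's check the amounts first. In roughly 0.5 mL, 50 nM gives us 25 pmol of mimic, against about 0.02 pmol of a 7 kb reporter. Only a small fraction reaches Argonaute, and each plasmid makes many transcripts, but this is ordinarily ample. Loaded mimic lasts for days while firefly turns over in hours, so 48 hours allows repression to develop.

Could the mimic lower the signal without binding our insert? If it slowed growth by, say, 30%, both luciferases would fall together and the ratio would barely move. Effects on a promoter or backbone sequence could shift the ratio, perhaps by roughly 10–20%, but our constructs share all of that. They differ only by a short insert, so a shared effect would move both and would not create a gap between them.

If your supposition holds, we should therefore see MET clearly below SMAD3 in both lines: roughly 0.4–0.7 for MET, with SMAD3 near 1. Any vector effect would scale both values while preserving that order. That result would justify choosing MET, with a seed-mutant reporter in the follow-up to confirm the exact site.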